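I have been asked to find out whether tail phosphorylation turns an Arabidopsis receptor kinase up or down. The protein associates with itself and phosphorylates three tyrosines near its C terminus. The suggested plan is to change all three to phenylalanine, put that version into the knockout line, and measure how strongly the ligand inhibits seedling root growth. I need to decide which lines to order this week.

That plan assumes phenylalanine behaves as unphosphorylated tyrosine. For VpsO, another self-associating kinase, the assumption fails in at least one Vibrio cholerae strain. Certain tail substitutions lower polysaccharide output while a catalytically dead kinase raises it, so the substitutions give the wrong direction. I don't know whether my receptor does this, which means I should check.

I want lines that keep every tyrosine: wild type, a catalytic lysine mutant and, if I can identify the phosphatase, its knockout alone and with the dead kinase. The receptor knockout can't replace these, because it removes the whole protein. I'll blot for receptor and phosphotyrosine, confirming that the combination loses phosphorylation.

Then I'll measure root response and receptor abundance for wild type, dead kinase and triple mutant in at least three independent batches. If both mutants move the same way, and protein loss can't explain it, I can provisionally use the substitution. Otherwise I won't rely on it. A dead receptor also stops phosphorylating downstream targets, so those lines won't isolate the tail's role.

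I'll order the dead kinase alongside the triple mutant and start looking for the phosphatase.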